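Living cells begin responding to an experiment while it is still being set up, and those responses are easily mistaken for their ordinary properties.

Candida yeast lacking the protective sugar trehalose die during routine saline dilution, probably through osmotic shock. Colony counts then understate how many were alive, even in controls that never received the stress under study.

Miniature mouse intestines grown in culture are propagated by breaking them up. For unknown reasons, fresh fragments are harmed by an interferon gamma dose that recovered ones tolerate, so a vulnerability created by handling looks like plain toxicity.

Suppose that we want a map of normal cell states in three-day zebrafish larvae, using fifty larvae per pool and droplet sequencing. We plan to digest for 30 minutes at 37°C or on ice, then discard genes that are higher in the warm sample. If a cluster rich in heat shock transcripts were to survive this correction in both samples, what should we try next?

The correction uses a handled sample as its zero, so it misses whatever handling does to both.

| Case | Handling | Tempting misreading |
|---|---|---|
| Yeast | Dilution | Few cells were alive |
| Organoids | Fragmentation | The dose is inherently toxic |
| Larvae | Either digest | The cluster is native |

A better diluent or a rest can address the first two, but tissue must still be taken apart, and even on ice this elicits heat shock genes alongside a cold-specific response. The next step is to identify the newly made RNA.

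- Digest with 10 mM 4-thiouridine for 30 minutes in darkness, keeping an unlabeled control.
- Label intact larvae equally long, to recognize genes that normally turn over fast.
- Alkylate with iodoacetamide and sequence.
- Remove molecules with two or more T-to-C conversions, and check whether the cluster survives under unchanged clustering settings.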